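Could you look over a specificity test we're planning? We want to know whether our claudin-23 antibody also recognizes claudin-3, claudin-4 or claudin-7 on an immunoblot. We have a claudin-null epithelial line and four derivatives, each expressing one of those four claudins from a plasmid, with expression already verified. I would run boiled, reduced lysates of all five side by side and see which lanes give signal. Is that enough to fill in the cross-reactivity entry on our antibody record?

Each of your test lanes contains one known claudin in a claudin-null background, and that makes this the right panel for your question. You know what each lane expresses before you apply the antibody, and the parental line shows you the background.

Transfected cells can mislead when they are used to predict the position of an endogenous claudin, which may migrate far from its plasmid-expressed counterpart. Identifying such a band calls for knockdown. You are asking only which of four supplied proteins the antibody recognizes, so that difficulty doesn't enter into it.

Go ahead as planned. Load equal protein from the five lines, say 20 μg per lane, probe them on one membrane with your usual loading control, and compare them at the same exposure. Signal in the claudin-23 line that is missing from the parent shows recognition. Signal above the parental background in any of the other three shows cross-reactivity with that claudin. If only the claudin-23 line reacts, record that the antibody detects claudin-23 with no detectable cross-reaction with claudin-3, claudin-4 or claudin-7 under these conditions.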